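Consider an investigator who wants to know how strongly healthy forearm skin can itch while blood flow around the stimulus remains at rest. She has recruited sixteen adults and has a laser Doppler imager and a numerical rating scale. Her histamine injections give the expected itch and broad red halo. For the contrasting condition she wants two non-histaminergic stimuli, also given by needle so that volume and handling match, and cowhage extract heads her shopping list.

The extract should come off the list. Cowhage spares the surrounding skin only when delivered on spicules. Injection enlarges the vasodilated area from about one square centimetre to more than ten, apparently because the fluid reaches deeper mechano-insensitive C-fibres, which produce axon-reflex flare. Injected chloroquine also flares, and it hurts more than it itches.

The suitable pair is β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL, each in synthetic interstitial fluid at pH 7.4. These mainly excite mechanosensitive fibres. BAM8-22 can release mast-cell histamine, but at this low dose any redness generally stays local. Spicule-loading strengths are far higher and must not be substituted.

Give 50 µL intracutaneously at separate volar sites, at least 10 minutes apart, including vehicle. Scan beforehand and at 1.5 and 3.5 minutes, and rate itch and pain separately every 10 seconds for 6 minutes. Multiply the pixels exceeding baseline noise by pixel area, keeping the larger result. Since the evidence is slender, pilot each stimulus and check a provisional 1 cm² flare threshold against vehicle and histamine.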